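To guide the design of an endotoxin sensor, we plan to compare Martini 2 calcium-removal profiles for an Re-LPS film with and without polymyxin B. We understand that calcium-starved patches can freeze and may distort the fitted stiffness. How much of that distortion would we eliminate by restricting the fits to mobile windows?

No fraction can be promised, since a shared mobile range may be absent or leave the answer unchanged. Freezing is known in Martini 2 Ra-LPS/POPE, where colistin induces it at milder depletion and probably thereby stiffens the profile, so our film needs checking.

We will measure phosphate fluctuations in each window relative to unbiased, peptide-free film, flag comparisons with frozen windows as confounded, and attempt the restricted fit. Because colistin slightly softens atomistic profiles, albeit with different resolution and parameters, the sensor design will use only a direction confirmed in a second force field.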